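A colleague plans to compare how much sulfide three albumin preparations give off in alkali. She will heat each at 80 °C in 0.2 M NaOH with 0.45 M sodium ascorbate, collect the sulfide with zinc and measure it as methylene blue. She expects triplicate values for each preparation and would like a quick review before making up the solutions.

The ascorbate should go. Although it looks like an aid to release, it sharply reduces the sulfide recovered from albumin under these conditions, and hot alkali frees sulfide from cysteine-containing proteins unaided. The cause of the loss is unsettled, but omission avoids it regardless. Zinc must be present during heating, as adding it afterwards sacrifices roughly four-fifths of the signal. I would also replace NaOH with about 0.2 M trisodium phosphate for a similar yield with tighter replicates. She should heat capped tubes at 95 °C for 45 minutes, with zinc and without ascorbate.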